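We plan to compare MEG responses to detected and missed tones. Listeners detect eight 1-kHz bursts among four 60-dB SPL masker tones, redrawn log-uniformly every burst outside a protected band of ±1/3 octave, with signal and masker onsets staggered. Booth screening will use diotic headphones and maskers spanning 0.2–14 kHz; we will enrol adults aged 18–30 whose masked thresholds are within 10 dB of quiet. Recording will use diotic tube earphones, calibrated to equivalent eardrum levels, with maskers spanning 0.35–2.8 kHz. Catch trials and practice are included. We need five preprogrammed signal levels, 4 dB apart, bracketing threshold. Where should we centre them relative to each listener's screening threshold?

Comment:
Centring on the screening threshold would work if the booth and the scanner posed the same task. The earphones differ, but we have matched eardrum levels and both presentations are diotic, so we expect little shift from the hardware. Practice might lower thresholds, although listeners already within 10 dB of quiet have little room to improve.

The masker range deserves more thought. Screening spans about 6.1 octaves, or 5.5 after removing the protected band. Recording spans three octaves, leaving about 2.3. With four tones in both cases, we are more than doubling their density. On an average burst, the number within an octave of the signal rises from about one to about 2.3. Close neighbours make the repeating tone harder to pick out as its own stream, and those just below 1 kHz also spread excitation into its auditory filter. The protected band and staggered onsets limit these effects, but 60-dB neighbours remain far stronger than a signal near quiet threshold.

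We might hope that our enrolment rule selects people immune to such interference. Yet a near-quiet threshold is also what an ordinarily susceptible listener could produce when most maskers fall far away, some at frequencies where they are much less audible. Passing the screen therefore does not establish resistance to the denser masker. Our five levels reach only 8 dB either side of centre, so a substantial upward shift would leave us with mostly misses and too few detections to average. Catch trials would measure guessing without recovering those detections.

We are confident that thresholds will tend to rise, but much less sure how far, and listeners will probably differ widely. We will provisionally centre the levels about 15 dB above screening threshold, treating that figure as a rough estimate. Before fixing each listener's set, we will use the practice period for a short adaptive track with the recording masker and tube earphones, and recentre on its result.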